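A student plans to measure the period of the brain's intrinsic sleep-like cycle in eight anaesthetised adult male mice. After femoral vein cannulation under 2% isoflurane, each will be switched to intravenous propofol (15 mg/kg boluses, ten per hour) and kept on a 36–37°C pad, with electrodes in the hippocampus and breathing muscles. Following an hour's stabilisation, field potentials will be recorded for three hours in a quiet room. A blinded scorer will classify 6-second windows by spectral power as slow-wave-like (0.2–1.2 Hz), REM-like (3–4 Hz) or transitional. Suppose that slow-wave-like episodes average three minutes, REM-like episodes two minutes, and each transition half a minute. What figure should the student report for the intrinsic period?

Let's draw one full cycle: three minutes of slow-wave-like activity, half a minute of transition, two minutes of REM-like activity and another half minute to return. We get six minutes. Now let's draw the dosing underneath. Ten boluses an hour, evenly spaced, also gives us one every six minutes.

To call the cycle intrinsic, we need the drug level to be effectively the same in the states we are comparing. Could the boluses blend into a steady level? Propofol reaches the brain quickly and redistributes within minutes, and 15 mg/kg is a substantial fraction of a mouse's induction dose. We should therefore expect a sizeable swing in depth, with slower activity after each injection and faster activity as it wears off. Our REM-like state could simply be lighter anaesthesia. The stabilisation hour lets the average concentration settle but leaves these peaks and troughs, and averaging thirty cycles won't cancel something that recurs in every one.

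Might an intrinsic rhythm happen to last six minutes? Spontaneous alternations do occur on a scale of minutes under long-acting urethane, but we can't assume that they occur under propofol. Even if one were present, such strong periodic dosing could entrain it, and the scorer would see the same spectra either way.

The student therefore has no intrinsic period to report. The observed cycle is six minutes, and it most likely reflects the dosing interval. We can check by aligning state changes to injection times, then changing the interval at the same hourly dose, expecting the cycle to follow. To look for an intrinsic rhythm, we should use a continuous infusion, starting near the equivalent 150 mg/kg per hour and adjusting for adequate depth, or use urethane. Under steady propofol, the alternation may disappear altogether.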